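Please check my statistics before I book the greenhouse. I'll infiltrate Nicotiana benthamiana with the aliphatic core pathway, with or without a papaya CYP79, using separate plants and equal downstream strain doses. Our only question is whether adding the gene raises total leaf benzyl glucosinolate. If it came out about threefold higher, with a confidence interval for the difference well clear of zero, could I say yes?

You could. An active CYP79 can suppress the background found in control leaves, which causes trouble when you want the enzyme's own share of a small signal, or want to rule out a substrate because the readings tie. You are asking only whether the total goes up, and suppression cannot manufacture a rise.

Your two treatments answer that directly. Run the usual two-sample comparison, give both means and the interval for their difference, and, with the result you describe, conclude that adding the gene increases benzyl glucosinolate with the aliphatic pathway.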